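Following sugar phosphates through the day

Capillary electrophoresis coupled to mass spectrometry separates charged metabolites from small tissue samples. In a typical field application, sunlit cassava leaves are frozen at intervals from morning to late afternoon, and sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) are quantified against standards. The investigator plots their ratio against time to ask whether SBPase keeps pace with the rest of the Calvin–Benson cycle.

Each peak arises from everything in the extract that shares a migration time and mass. In cassava, around half the apparent SBP may be inactive or a different compound, which calibration cannot detect. Therefore, at each time of day, feed illuminated leaves ¹³CO₂, sampling for up to an hour, and confirm that S7P labels strongly. Before taking the ratio, multiply each amount by 1 − m₀, where m₀ is its plateau unlabelled fraction after natural-abundance correction. Report both ratios, since this assumes that all active molecules, and no others, acquire label. Without labelling, accept only conclusions that hold when SBP is omitted.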